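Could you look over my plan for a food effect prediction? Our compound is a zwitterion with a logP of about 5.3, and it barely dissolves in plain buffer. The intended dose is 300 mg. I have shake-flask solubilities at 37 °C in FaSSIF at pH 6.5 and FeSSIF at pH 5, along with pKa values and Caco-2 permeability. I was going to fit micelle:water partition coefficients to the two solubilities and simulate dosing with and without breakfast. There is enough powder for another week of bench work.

A prediction from those two values could put fasted exposure too high and make breakfast look less important than it is. Your media lack the fatty acids present in the intestine. For a lipophilic zwitterion, oleic acid can roughly halve fasted solubility and shift fed solubility severalfold either way, depending on pH. The evidence is narrow, so use your week to measure the direction.

1. Make fasted medium with 3 mM taurocholate and 0.75 mM phosphatidylcholine, and fed medium with 15 mM and 3.75 mM.
2. Make matching versions containing oleic acid and cholesterol, at 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. Prepare all four by combining ethanolic stocks, evaporating, and redispersing in phosphate buffer, or acetate for pH 5.
3. Measure both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7. Record final pH, and choose dilutions that tolerate fivefold changes either way.
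4. Fit the standard pair and the supplemented pair separately, starting from fasted pH 6.5 and fed pH 5. Use S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W), where S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their partition coefficients, B the molar bile salt concentration, and W 55.6 M. The equation has no composition term, so pooling would hide the difference you need.
5. Inspect the fasted residual first, then see where the other pH values depart from the fit. If buffer solubility is unquantifiable, test a range of assumed S0 values.
6. Simulate both meal states with each set. Provisionally favour the supplemented set, and report both until fasted clinical exposure is available. Fed agreement cannot decide between them if fed absorption is permeability-limited.
7. Repeat Caco-2 in fasted and fed media at matched pH, below saturation. If more micelles raise permeability, consider driving absorption with total concentration instead of free concentration.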